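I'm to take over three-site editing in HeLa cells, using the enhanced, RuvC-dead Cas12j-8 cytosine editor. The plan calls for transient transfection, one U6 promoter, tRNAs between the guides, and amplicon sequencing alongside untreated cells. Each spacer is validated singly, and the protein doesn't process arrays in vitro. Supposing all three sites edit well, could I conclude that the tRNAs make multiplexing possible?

Sequencing error is the obvious worry, but the untreated cells will give me that background.

What bothers me more is that the need for one component comes from a purified reaction, and every cellular test includes that component. A cell contains much that a tube lacks, so a step blocked in the tube may not limit the outcome there. A construct with an unnecessary part can work perfectly well, and the part gets the credit.

Here I could be crediting the tRNAs for editing that would happen anyway, and carrying about 140 extra bases into every later design. In HEK293T cells, this dead editor handles three sites from a plain repeat-spacer array about as well as from single guides, and editing reportedly persists without a 3′ ribozyme. Nobody knows how. For HeLa I can only suspect the same, so success would show just that our construct works.

I'll start with a bare array: U6, three repeat-spacer units, terminator. I'll compare it with each guide alone and with the three single-guide plasmids mixed, holding editor and total guide DNA constant. If it matches the mixture within replicate variation, the tRNAs stay out. I'll consider processing elements only if the array alone falls behind.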